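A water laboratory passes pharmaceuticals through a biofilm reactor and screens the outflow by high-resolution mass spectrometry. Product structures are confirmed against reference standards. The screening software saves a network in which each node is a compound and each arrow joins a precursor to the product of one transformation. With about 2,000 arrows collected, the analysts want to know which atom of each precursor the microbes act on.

The usual approach is to give each arrow to RXNMapper and collect atoms with changed bonds, but these arrows are incomplete reactions. The microbes also use oxygen, water and cofactors, while the software saves only precursor and product.

It follows that some product atoms have no recorded origin. If a mapper pairs one with an existing precursor atom, that atom seems to break its bonds and move. The true site may still be flagged, but false sites join it. This probably explains why RXNMapper can lose nearly twenty percentage points of exact agreement relative to maximum common substructure (MCS) alignment, which keeps the shared skeleton and leaves additions unmatched. The loss is not inevitable in learned mappers, since LocalMapper performs much like MCS.

One transformation preserves most of a molecule, so standardise charges and tautomers, align by MCS, and let heavy-atom counts and containment distinguish three cases.

A larger product containing its precursor implies addition, so label atoms that gain neighbours. Carnitine conjugation takes the carboxyl carbon. Glutathione can alter bond orders, so detect it first and label its sulfur's attachment point.

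A smaller product contained in its precursor implies removal. Label the departing carbon at the cut, or the neighbour left behind by a departing heteroatom. Ester hydrolysis starts at the carbonyl carbon, or an inorganic ester's phosphorus or sulfur, so label that atom.

All other arrows are complex and most need review. Label the halogenated carbon for oxidative dehalogenation, hydrogen or charge changes for matching skeletons, and otherwise changed environments under a looser MCS. Hydrolysis takes both epoxide carbons or the lactone carbonyl carbon.

Symmetric atoms are indistinguishable, so include them, and note the rule used. This reasoning excludes multistep changes, simultaneous changes and chiral inversions.

Since false sites accompany true ones, overlap cannot reveal them. The supporting evidence is limited, so score exact, partial and neighbour-only matches separately, inspecting partial ones for moved atoms. Sample n = 1.96²p(1−p)/e² arrows randomly, about 140 at accuracy p = 0.9 and margin e = 0.05.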